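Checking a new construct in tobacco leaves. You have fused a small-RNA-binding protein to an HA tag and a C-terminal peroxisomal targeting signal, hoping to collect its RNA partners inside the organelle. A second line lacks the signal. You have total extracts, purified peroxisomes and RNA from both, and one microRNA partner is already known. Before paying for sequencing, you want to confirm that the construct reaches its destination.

Test for the known microRNA first. Import is supported if, across biological replicates, it appears in peroxisomes only from the line with the signal. Confirm that both total extracts contain it and that both preparations recover similar amounts of hydroxypyruvate reductase, a peroxisomal marker.

Looking for an enriched HA band can make you discard a working line. An HA-tagged protein can deliver RNA efficiently and be abundant in total extract, yet barely show in peroxisomes, because its level there also depends on survival and retention. An antibody against the protein itself may do no better.

Run separate blots for fusion and marker. Load more peroxisomal protein for the fusion, choose the amount with a loading series, and report both loads.

If the RNA arrives, keep the line however faint its band. If neither RNA nor protein is detectable, import is unproven, so consider whether the C-terminus is buried.

This behavior rests on limited Arabidopsis evidence, and its cause is unknown. An untagged version, detected with the protein's own antibody, lets you check it in tobacco.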